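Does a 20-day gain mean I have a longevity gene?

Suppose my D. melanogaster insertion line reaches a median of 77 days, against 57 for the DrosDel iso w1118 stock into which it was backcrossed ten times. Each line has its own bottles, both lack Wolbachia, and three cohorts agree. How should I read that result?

Test both stocks for Nora virus by RT-qPCR, using flies aged beyond three weeks. A hidden infection can cost this control roughly 20–40% of its lifespan, and backcrossing and replication leave that error intact. Nora is the likely culprit, though other microbes may be responsible.

Healthy medians are about 70–90 days, so 57 warrants trying bleaching even with negative tests. Treat embryos of both lines with 3% bleach for 3 minutes, rinse twice, and compare their descendants alongside untreated flies. If the gap disappears, don't claim a longevity gene. If it remains, attempt rescue.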